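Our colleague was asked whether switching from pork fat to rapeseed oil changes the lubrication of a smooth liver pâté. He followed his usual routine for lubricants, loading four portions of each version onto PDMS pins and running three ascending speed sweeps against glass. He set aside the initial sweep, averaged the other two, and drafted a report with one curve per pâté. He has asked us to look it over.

The report should be rebuilt around the sweeps he set aside. Pâté is an emulsion, and sliding may release its fat as a persistent coating on the pins. His curves could therefore describe broken pâté, with a lower, narrower friction peak. The two recipes may release fat to different degrees, which would distort the very comparison he was asked for. Close agreement between the retained sweeps would not rule this out.

For each version, he should take the four first sweeps and report their mean and standard deviation at every speed. Before smoothing, he should look for local dips that might mark breakdown within that sweep. Second and third sweeps belong in a shear stability panel, each with its own average, alongside every portion's fractional peak loss: (first peak − third peak)/first peak.

Support for this mechanism is indirect and comes largely from model cheese spreads. He can check for ordinary running-in by testing a stable Newtonian oil on new pins. His original selection is defensible if controls show that only the surfaces change.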